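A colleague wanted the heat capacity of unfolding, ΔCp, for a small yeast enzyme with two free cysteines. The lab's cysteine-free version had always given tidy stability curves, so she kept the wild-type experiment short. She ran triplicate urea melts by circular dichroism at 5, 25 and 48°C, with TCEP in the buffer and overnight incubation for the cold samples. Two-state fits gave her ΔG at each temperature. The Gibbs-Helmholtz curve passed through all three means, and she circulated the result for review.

ΔCp comes from the curvature of ΔG against temperature, and in the cold, apparent ΔG can level off where the model says it should fall. Such a plateau flattens the fitted curve and, in a design like hers, could lower ΔCp by roughly a quarter. Her perfect fit offers no reassurance, because three parameters will always fit three temperatures.

Nor do her precautions settle the matter. Wild-type E. coli RNase H plateaus below 15°C despite reductant and overnight equilibration. The effect depends on one cysteine, so its cysteine-free variant looks normal. This is well established only in that protein, and the mechanism is unknown, so she needs to test her own wild type as follows.

1. She should add replicate melts at 10, 15, 33 and 41°C, checking that native baselines and solubility hold.

2. She should keep the overnight cold incubations. If warm samples aggregate, she can shorten their incubation, provided midpoints at different times agree within about 0.1 M.

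3. Leaving out 5 and 10°C, she should fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin. Ts is the temperature of maximum stability, and ΔHs is the unfolding enthalpy there.

4. The decisive step is to compare the omitted values with the extrapolation. A cold range that departs systematically, beyond replicate and prediction uncertainty, should be excluded and reported. With a plateau, ΔCp will climb and then settle as she raises the cutoff. Cold values that match belong in the fit, where they constrain ΔCp strongly.

5. She may add the thermal midpoint as ΔG = 0 only if unfolding reverses, with at least about 80% of the signal returning on cooling.

6. She should bootstrap replicates within each temperature for an interval. Because that cannot expose a wrong model, she should also show the residuals and ΔCp at each cutoff.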